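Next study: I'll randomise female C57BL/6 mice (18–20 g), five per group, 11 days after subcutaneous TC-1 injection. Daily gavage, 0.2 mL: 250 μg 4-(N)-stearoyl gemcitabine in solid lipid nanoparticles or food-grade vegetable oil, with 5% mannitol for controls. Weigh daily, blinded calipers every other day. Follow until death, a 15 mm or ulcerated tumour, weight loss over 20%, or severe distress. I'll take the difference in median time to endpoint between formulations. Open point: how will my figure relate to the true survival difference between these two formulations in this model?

Only one arm gets oil, and 0.2 mL is about 10 mL/kg daily, so I should consider whether the oil itself could bring endpoints forward. It would have to cause severe distress or a large part of a 20% weight loss within a few weeks. This volume is at the upper end of routine dosing, but mice generally tolerate it with edible oil. It supplies roughly 1.6 kcal, around 15% of daily intake, which they mostly offset by eating less chow. Softer stools or a greasy coat are possible, but neither would trigger an endpoint. The oil is also part of the formulation I am comparing, so any small effect it has belongs in the result.

My figure should therefore be a fair estimate of the true difference in time to humane endpoint, with no reason to expect a material shift in either direction. Allocation is random, dose and handling match, calipers are blinded and the same stopping rules apply. Following every mouse to endpoint counts both tumour progression and drug toxicity, and recording the reason for each removal will show which drove it.

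With five per group, each median is simply the third mouse to reach endpoint, so the estimate could land several days either side of the truth. I can read a large gap as a real difference between the formulations at this dose, while a gap of a few days would be within sampling noise.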